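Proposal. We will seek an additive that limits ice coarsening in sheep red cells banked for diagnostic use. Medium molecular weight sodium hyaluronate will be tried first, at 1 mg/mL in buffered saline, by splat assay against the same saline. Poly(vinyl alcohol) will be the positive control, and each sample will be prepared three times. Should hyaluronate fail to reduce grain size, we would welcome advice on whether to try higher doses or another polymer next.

Review. Most readers would ask whether a negative result merely reflects an insensitive assay, but the positive control will answer that. I am more concerned that the candidate is being judged away from a major constituent of the product. Such a screen finds substances that work unassisted and misses any that depend on what was omitted. Changing the dose or the candidate carries that blind spot into the next round.

The banked material will contain red cells, and none of the proposed samples does. There is limited but directly relevant evidence that this hyaluronate, though inactive in saline, inhibits recrystallization when sheep red cells are present. The explanation hasn't been established. You could thus abandon an additive that does just what you want in the bank.

The next experiment should keep the polymer at 1 mg/mL and bring in the cells. Run saline, polymer, cells, and polymer plus cells side by side, using washed cells at equal density. Try a short series around your banking hematocrit, with 8% as a reference. After 20 minutes at −8 °C, average the ten largest crystals per field, and judge the combination against cells alone.

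Check any reduction on the same four groups with about 45% sucrose by weight, freezing 6 μL rapidly between slides and imaging every two minutes for 50 minutes at −8 °C. Move to other doses or polymers if the complete mixture is also inactive at your banking density.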